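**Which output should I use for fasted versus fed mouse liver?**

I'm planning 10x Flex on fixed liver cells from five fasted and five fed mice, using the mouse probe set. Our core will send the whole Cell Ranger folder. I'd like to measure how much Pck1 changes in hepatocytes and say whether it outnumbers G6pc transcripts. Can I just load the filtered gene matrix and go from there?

**Best answer**

Open the raw probe-by-barcode matrix too. The gene matrix adds a gene's probes together, which hides cases where one supplies almost everything. That happens in human pancreatic organoid cultures and co-cultures with the human v1.1.0 probe set. Whether it extends to mouse liver is unsettled, so check your key genes, provided they are well detected.

1. Keep the barcodes called as cells, and pool each probe's counts by cell type and mouse. Include cells that should lack the gene, such as lymphocytes.
2. Compare probe totals within each gene to see how many probes really contribute.
3. Normalize each pool for library size, and calculate each probe's fasted-to-fed ratio.
4. If the ratios agree, keep the default sums. A constant detection factor cancels in a ratio.
5. Turn to another assay if the ratios differ beyond mouse-to-mouse scatter, the weak probes are too sparse to assess, or the negative cells clearly exceed ambient background.

This reveals imbalance without explaining it. Differing probe efficiency is likely but untested. A weak probe could cover a little-used isoform, and a strong one could also bind a related transcript, so discarding probes carries a risk.

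Filtering is a workable option, though it has not been shown to be more accurate. Calculate each probe's mean raw count over all cells, including zeros. Drop those below 20% of their gene's highest mean, average the rest per gene in each cell, and normalize. Expect to lose roughly 30% in the human cultures, though your fraction may differ. Compare retained lists between runs, and try one shared list first if they differ. Repeat your comparison with sums, and inspect individual probes wherever conclusions change. Agreement cannot validate a dominant probe, since both versions use it. Keep sums for models requiring integers.

For Pck1 versus G6pc, even balanced probes would not guarantee equal detection. Set aside hepatocyte RNA and confirm that ranking by calibrated digital PCR.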